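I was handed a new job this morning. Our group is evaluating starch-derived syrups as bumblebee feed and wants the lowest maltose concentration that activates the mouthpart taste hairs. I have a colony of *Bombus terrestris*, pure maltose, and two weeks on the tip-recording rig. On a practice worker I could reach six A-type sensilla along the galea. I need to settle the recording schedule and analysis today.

Six hairs per bee would give me plenty of data, but near threshold I am looking for just a few added spikes, so background matters most. Counting from the tip, hairs 4–6 fire more to water than hairs 1–3, and I won't be able to sort those spikes from the main sugar neuron's.

Could I correct for them? Lactose, xylose and mannose turn water firing off above roughly 10 mM. If maltose does too, a hair could gain sugar spikes while losing water spikes and appear unchanged. Subtracting its blank or adding a position term would leave that response hidden. Skipping the blank would make water look like maltose. So I'll use hairs 1, 2 and 3 in every worker.

That pattern has little replication behind it, and maltose suppression is my assumption. I'll begin with a water pilot across all six positions, followed by a lactose series to see what happens to any leftover background. I'll lock in the positions before looking at maltose.

Each hair will get demineralized water and then the maltose series, with at least three minutes of rest between touches. I want closely spaced dilutions, since coarse ones could overstate the threshold.

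My counting window will run from 0.1 to 1.1 seconds after the contact artifact. Shape won't reliably identify neurons, so I'll go by timing. Isolated spikes and bursts with 5–10 ms intervals belong to the main cell. A pair less than 2.5 ms apart includes another cell's spike, which I'll remove.

I'll keep one row per hair per concentration and fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration as a factor and the error distribution guided by residuals. The group will get the lowest concentration significantly above water after multiplicity correction, plus the one below. I must mention that this doesn't establish what a feeding bee can detect.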